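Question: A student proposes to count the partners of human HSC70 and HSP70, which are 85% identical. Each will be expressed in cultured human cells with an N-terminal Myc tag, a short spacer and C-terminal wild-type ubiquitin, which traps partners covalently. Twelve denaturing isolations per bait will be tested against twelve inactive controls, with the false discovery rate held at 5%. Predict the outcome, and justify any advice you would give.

Model answer: Low statistical power is the obvious concern, but twelve samples per group is adequate for this method.

The design treats a natural signalling molecule as an inert tool. If the cell responds to that molecule by eliminating whatever bears it, the count reflects removal as well as binding. Sequence similarity doesn't guarantee equal removal, since close relatives can feed different pathways.

Here the molecule is ubiquitin, whose lysine 48 can anchor proteasome-targeting chains, and HSC70 is a chaperone that helps send clients for degradation. Its conjugates are probably destroyed, so the student would underestimate its partners and might call it the more selective chaperone.

The size of the effect cannot be deduced, and is known from only one cell line. HSP70 should give several hundred partners and HSC70 essentially none. Replacing lysine 48 with arginine (K48R) makes little difference to HSP70, but can raise HSC70 above a thousand. The student should therefore put K48R ubiquitin into both baits and their inactive controls, and confirm conjugate ladders for the active baits by blot before collecting samples.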